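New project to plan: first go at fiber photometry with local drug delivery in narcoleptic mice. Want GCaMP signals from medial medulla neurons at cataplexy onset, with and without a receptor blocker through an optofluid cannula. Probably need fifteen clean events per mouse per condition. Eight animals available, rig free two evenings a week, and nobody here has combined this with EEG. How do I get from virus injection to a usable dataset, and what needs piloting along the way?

I would pilot the whole procedure in two mice before injecting the other six, and allow five to six months. Your main risks are too few events and movement artifact, since the medulla shifts just as the mouse collapses.

- Check coordinates with dye in a spare cadaver. Then, in one surgery, inject about 200 to 300 nL of GCaMP AAV at 50 nL/min, place a 400 µm fiber 100 to 200 µm above the target, and add EEG screws and neck EMG wires. Mock up the headcap first so both connectors fit.
- Allow four weeks for expression, habituating to dummy tethers and infusion handling during the last two.
- Pilot the signal using 465 nm and 405 nm excitation at roughly 20 to 40 µW each. Send shared TTL pulses to photometry, EEG and an LED in the video frame, and check for electrical noise and cable twisting.
- Measure event yield over three hours from dark onset, with chocolate: before surgery, fully tethered after recovery, and after vehicle. Pontine cannulation plus infusion shortly before recording can cut arrests to fewer than one per session. The medulla may differ, so schedule from your own vehicle yield. If it is low, counterbalance the cables, habituate longer and try infusing remotely.
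- Pilot vehicle, then blocker, at about 200 nL over two to four minutes. If vehicle disturbs the signal, slow down and wait longer before recording.

Rig time is the bottleneck. At an optimistic five clean events per session, eight mice need 48 sessions, or 24 weeks recorded singly. My timeline assumes two at once, so arrange a second channel early, and screen for cataplexy by video off the rig. At one event per session, each mouse would need an unworkable 30 infusions, so raise the yield or consider systemic dosing before committing the other six. Alternate drug and vehicle in counterbalanced order, at least three days apart. If the blocker suppresses cataplexy, use a partial dose or accept fewer events under a fixed session cap.

Score onsets blind to treatment and calcium signal, requiring at least ten seconds of atonia with theta-rich EEG after 40 seconds of wakefulness. Correct against the 405 nm channel, compare ΔF/F in prespecified windows, and nest events within mice. Matching deflections in both channels suggest artifact, which a GFP-only mouse can confirm. Expect histology to exclude one or two animals.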